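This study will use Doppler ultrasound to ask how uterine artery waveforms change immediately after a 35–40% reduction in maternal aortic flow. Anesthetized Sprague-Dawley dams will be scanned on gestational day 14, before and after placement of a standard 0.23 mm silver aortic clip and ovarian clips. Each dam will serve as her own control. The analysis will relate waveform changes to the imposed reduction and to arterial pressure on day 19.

**Exposure.** The reduction will be measured in each dam. The proposed clip produces an immediate fall of about 85%, so entering 35–40% in the analysis would attribute the effects of severe restriction to a moderate one.

**Gap selection.** A few pilot dams will receive clips of about 0.43 mm, a provisional size based on surgical experience. With anesthesia held steady, a downstream probe will record flow for ten minutes before placement and five minutes after. Shams will undergo identical dissection with a clip on fat, and their flow should remain stable. Percentage reduction will equal 100 × (baseline flow − clipped flow) ÷ baseline flow. The gap will be widened if the reduction exceeds the target and narrowed if it falls short.

**Outcomes.** Waveform changes will be regressed on measured reduction, which will describe placement only, since flow may partly recover. Day 19 pressure will be compared with shams because the wider gap may not cause hypertension.

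**Decision.** The main study will use the gap that yields 35–40% in the pilot.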